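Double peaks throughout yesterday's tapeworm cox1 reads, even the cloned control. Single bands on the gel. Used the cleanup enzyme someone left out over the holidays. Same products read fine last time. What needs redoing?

Redo the cleanup and sequencing with fresh enzyme. The tube left out has probably lost its exonuclease activity, so leftover PCR primers are priming from both ends and giving overlapping reads. Double peaks in the cloned control argue strongly against mixed worms or real sequence variation.

You shouldn't need to repeat the PCR if you have product left. For standard ExoSAP-IT, add 2 µl to 5 µl of product, then incubate for 15 minutes at 37 °C and 15 minutes at 80 °C. A spin column or beads will do just as well if there's no fresh enzyme handy. Send the control and two samples first, then the rest once those read cleanly, and bin the old tube.

If they're still mixed, make a fresh dilution of sequencing primer and check that only one primer goes into each reaction. Sequencing the control plasmid directly with a vector primer is a useful final check, because a mixed read there would be a reason to ask the facility about their run.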